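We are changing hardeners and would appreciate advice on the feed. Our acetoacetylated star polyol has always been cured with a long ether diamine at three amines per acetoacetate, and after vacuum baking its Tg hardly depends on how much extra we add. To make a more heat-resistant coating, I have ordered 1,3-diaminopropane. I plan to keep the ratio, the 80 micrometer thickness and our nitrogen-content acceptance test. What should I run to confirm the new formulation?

Your new hardener has just three atoms between its nitrogens. Once one end is attached, the other can reach the same enamine and form a six-membered aminal. Your old diamine was too long to favor this, which is why it tolerated excess. The rings contribute no crosslinks and seem to remain after vacuum baking, even in thin coatings, so a ratio of three probably overshoots the Tg maximum.

Lower your working feed to 1.0–1.2. Then prepare coatings at 1.0, 1.2, 1.4, 1.8, 2.5 and 3, keeping the old hardener as a control, and measure the position and width of each glass transition. Choose the feed at the peak.

Replace the nitrogen test with solvent swelling or rubbery modulus, since a ring-rich coating could pass it. Also collect infrared spectra on both sides of the bake. Recovery of the 1739 cm⁻¹ ester with absorption near 1238 cm⁻¹, but no ketone at 1714 cm⁻¹, would support cyclization. These checks matter because the mechanism is inferred and your polyol's optimum may differ.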